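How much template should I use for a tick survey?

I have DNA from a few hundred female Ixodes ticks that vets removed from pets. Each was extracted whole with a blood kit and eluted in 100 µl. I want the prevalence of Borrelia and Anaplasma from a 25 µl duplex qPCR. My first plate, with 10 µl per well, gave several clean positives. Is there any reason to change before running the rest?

Best answer: Extracts of ticks taken off animals can inhibit qPCR, even when the ticks are flat and the kit is made for blood. An affected reaction tends to fail completely while others give normal Cq values, and one target can fail without the other. Your clean positives therefore cannot vouch for your negatives.

Switch to 2 µl of undiluted extract per reaction, in duplicate, and validate that volume. Pick 40–50 negative extracts covering every host species and feeding stage. Spike the master mix with 10,000 copies of each target per reaction, and run each extract at 2, 5 and 10 µl beside a spike-only control.

Look at Cq, but above all count the missing spikes for each target. Accept only a volume with none, going below 2 µl if necessary. Zero failures among n extracts puts the upper 95% limit near 3/n. Then repeat your first plate's negatives at the accepted volume before calculating prevalence.

Labs differ on whether they see this, so let the panel settle it for your chemistry.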